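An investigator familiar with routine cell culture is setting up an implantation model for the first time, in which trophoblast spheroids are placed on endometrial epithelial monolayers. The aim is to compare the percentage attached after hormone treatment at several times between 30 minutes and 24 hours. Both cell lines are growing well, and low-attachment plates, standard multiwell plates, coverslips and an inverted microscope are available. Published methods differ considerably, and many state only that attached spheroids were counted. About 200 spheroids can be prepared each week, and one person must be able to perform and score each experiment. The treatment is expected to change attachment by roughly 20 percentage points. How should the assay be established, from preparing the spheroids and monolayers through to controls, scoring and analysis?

Define attachment as remaining in place after a standardized disturbance, and establish that test before comparing hormones.

Seed about 1,000 trophoblast cells per well in round-bottom low-attachment plates for 24 to 48 hours, selecting compact spheroids of roughly 150 to 250 µm. Grow confluent monolayers directly in 24-well plates. A common treatment is 10 nM estradiol priming, then estradiol plus 1 µM progesterone for 48 hours, in phenol red-free medium with charcoal-stripped serum. Confirm that the line responds.

Transfer ten well-separated spheroids per well with a wide-bore tip and count them. At the endpoint, shake orbitally, starting around 100 rpm for five minutes, replace the medium gently and recount with treatments coded. Use separate wells for each time, and exclude damaged monolayers by a preset rule. If shaking is inconsistent, centrifuge inverted coverslip cultures at low speed.

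First run untreated wells at 0.5, 1, 2, 4 and 24 hours. Choose the time giving about 40 to 50% attachment as the primary endpoint, since 24 hours often saturates.

Then allocate 80 spheroids each to vehicle and hormone weekly, leaving 40 for a nonadhesive control, such as agarose, and losses. Plan four to six independent weeks, adding secondary times in later runs. Analyze attached counts per well by logistic regression accounting for week and well clustering, and report the difference with its confidence interval.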